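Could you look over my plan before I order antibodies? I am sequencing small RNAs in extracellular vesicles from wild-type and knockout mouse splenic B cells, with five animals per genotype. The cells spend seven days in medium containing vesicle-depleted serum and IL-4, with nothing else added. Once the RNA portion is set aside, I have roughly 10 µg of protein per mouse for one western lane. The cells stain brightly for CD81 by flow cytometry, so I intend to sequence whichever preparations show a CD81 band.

The detail that matters is that IL-4 is your sole stimulus. Vesicles from such cultures reliably show CD9 on a western, but often show neither CD81 nor CD63, however brightly the cells stain. Strong CD81 comes with lipopolysaccharide (LPS), and strong CD63 with LPS plus IL-4. Your rule could exclude good samples from both genotypes, so order anti-mouse CD9.

Published support is narrow and your knockout could behave differently, so first try the antibody on a spare preparation of each genotype. Process unused medium in parallel, because even depleted serum may contribute CD9.

For each mouse, run the 10 µg in non-reducing SDS buffer, with cell lysate and the medium control on the same gel. Check the Ponceau stain and divide the membrane near 50 kDa. Look for CD9 at 22–27 kDa and calnexin at about 90 kDa.

Send forward samples whose CD9 clearly exceeds the control and which lack detectable calnexin, provided the lysate shows it. Before dropping a CD9-negative mouse, verify the blot with a known positive sample.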